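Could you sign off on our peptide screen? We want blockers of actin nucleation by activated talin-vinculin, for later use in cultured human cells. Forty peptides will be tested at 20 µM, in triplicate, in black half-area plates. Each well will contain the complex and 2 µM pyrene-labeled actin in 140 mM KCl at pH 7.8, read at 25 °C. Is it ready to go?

One thing gives me pause: you have matched the cells' salt but neither their temperature nor their pH. Going partway toward native conditions can stall a reaction, because the change you make may normally be balanced by those you skip.

Salt weakens electrostatic binding, while warmer, less alkaline conditions probably compensate by producing more actin nuclei. Your uninhibited wells may thus resemble actin alone, leaving nothing to block, and good peptides would be scored as useless.

This complex loses detectable nucleation by 75 mM KCl at 20 °C and pH 7.8, but nucleates strongly at 100 mM KCl, 37 °C and pH 7.0. Switch to that full combination. Use MOPS adjusted at 37 °C, prewarm the plates, and measure the temperature in a well. Verify the complex separately at 25 mM KCl, pH 7.8 and 20 °C, and add peptides only once a warm pilot plate clearly separates complex from actin alone.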